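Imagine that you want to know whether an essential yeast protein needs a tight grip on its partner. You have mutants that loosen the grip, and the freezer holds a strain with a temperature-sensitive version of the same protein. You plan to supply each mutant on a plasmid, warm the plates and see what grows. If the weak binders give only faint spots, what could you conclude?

You couldn't yet conclude that tight binding is needed. A weak binder can give faint spots in that host and good growth when the resident protein is depleted. Remember that heat may inactivate a protein without removing it. Perhaps it still occupies the partner, or perhaps your mutant cannot tolerate heat. The evidence is slim, coming from an engineered eRF3 in budding yeast, and labs' results disagree, so check your own system.

Put the chromosomal gene under a repressible promoter, switch it off, and blot to confirm that the protein disappears. In both hosts, spot your mutant, wild type, empty vector and a partly defective normal binder at the same restrictive temperature. Plate the depleted host at normal temperature as well.

Does your protein assemble with itself? Then the resident copy can also cover up defects, so retest the good growers, trying plasmid shuffling in a deletion strain first.

If only cooling helps, report heat sensitivity. If the hosts agree, keep your score. If they differ at the same temperature, use the score obtained without the resident protein.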